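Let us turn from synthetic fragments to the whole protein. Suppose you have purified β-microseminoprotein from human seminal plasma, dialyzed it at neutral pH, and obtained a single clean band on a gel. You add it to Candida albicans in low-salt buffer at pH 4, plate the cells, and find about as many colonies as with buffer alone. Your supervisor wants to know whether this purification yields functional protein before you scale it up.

Don't redesign the purification yet. This protein binds calcium, which switches off its killing, and you cannot count on neutral dialysis to relieve that. Perfectly good protein can therefore do nothing, even at pH 4.

So premix it with EDTA, one mole per mole of protein. What do you compare that with? You use the same concentration of EDTA alone, because a chelator can suppress fungi by itself. Keep your original two conditions, and add known active material with EDTA. Use replicate tubes of around ten thousand cells, match their pH and volume, and allow four hours at 37°C before plating.

Now divide the protein-plus-EDTA count by the EDTA-only count, subtract from one, and multiply by a hundred. That is your recoverable killing, although we don't know that recovery is complete. To see whether calcium was responsible, add back 0.5 mM calcium chloride, with magnesium chloride in a parallel tube. Only calcium should stop the killing.

If nothing returns, try twice the EDTA with its own control. Blame the preparation only when it keeps failing and your controls behave.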